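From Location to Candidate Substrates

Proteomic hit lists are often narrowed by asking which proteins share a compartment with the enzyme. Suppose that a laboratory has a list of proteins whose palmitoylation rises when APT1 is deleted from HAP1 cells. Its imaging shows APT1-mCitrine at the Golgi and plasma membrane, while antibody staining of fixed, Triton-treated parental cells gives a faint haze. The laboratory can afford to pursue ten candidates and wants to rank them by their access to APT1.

The only clear localization here comes from a fusion whose tag is about as large as the enzyme. Such tags appear to shift APT1 toward the Golgi and plasma membrane, although the endogenous protein is largely mitochondrial. The haze offers no corroboration, as conventional staining can miss native APT1 completely. A ranking built on these images could discard the best candidates.

Establish the location first, exchanging Triton for denaturing retrieval. Immerse fixed, quenched cells in Tris-EDTA (10 mM Tris base, 1 mM EDTA, pH 9.0) containing 5% SDS for 30 minutes, and heat to 95°C for 5 minutes. Once they are cool, wash out the SDS, block overnight and co-stain with TOM20. Laboratories have had uneven results, so compare both treatments in parental and deleted cells, and seek agreement from gradient-purified mitochondria.

If the mitochondrial signal proves specific, move mitochondrial candidates up the list and give no credit for matching the fusion. Retain strong hits accessible from the cytosol, because harsh processing may remove soluble APT1. Every shortlisted protein still requires a direct test as a substrate.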